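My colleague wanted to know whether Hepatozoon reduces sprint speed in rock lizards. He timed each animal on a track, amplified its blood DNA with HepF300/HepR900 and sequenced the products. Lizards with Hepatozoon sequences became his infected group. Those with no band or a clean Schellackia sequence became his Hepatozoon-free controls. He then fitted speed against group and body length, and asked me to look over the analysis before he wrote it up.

His controls may include infected lizards, which could blur any speed difference. These primers target Hepatozoon but preferentially amplify Schellackia when both occur, potentially leaving no hint of Hepatozoon in the trace.

He should reclassify the Schellackia animals as Hepatozoon-undetermined and run hemogregarine-specific PCR or melt-curve qPCR. Verified positives, including smears with gamonts, join the infected group. Only those testing negative molecularly return to the controls. He should then refit, trying unresolved animals in each group. Evidence for this bias is modest, so testing known mixtures would be worthwhile.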